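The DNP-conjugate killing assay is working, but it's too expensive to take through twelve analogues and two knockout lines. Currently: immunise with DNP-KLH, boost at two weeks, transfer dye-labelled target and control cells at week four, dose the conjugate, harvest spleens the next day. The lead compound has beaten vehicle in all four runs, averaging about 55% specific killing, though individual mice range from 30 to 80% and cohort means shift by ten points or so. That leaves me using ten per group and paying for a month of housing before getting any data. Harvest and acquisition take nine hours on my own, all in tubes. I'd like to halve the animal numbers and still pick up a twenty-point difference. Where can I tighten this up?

I'd switch to passive immunisation, since variable anti-DNP titres are probably your largest source of scatter. Give naive mice one pool of immune serum, transfer cells and dose the next day, then harvest a day later. Pilot 50, 100 and 200 µl with the lead, aiming for about 50% killing. Serum donors count towards your animal total, so monoclonal anti-DNP IgG2a may be better value if it reproduces the effect.

Five per group gives roughly 80% power for twenty points only if the SD falls to ten. Your range suggests about fifteen, which needs your present ten. Those figures are before correcting for multiple comparisons, so screen the analogues at four or five each, confirm the best two or three, and take only the winner into knockouts. Randomise within runs, share lead and vehicle groups, and include run in the analysis to absorb cohort shifts.

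If passive transfer fails, measure titres at week three, exclude poor responders by a preset rule, and use titre as a covariate. Any banked sera could test that relationship now. Bear in mind that knockouts may respond differently to immunisation itself. Equal titres can hide different IgG subclasses, so compare strains given the same antibody before attributing weaker killing to a missing effector.

For harvest, process a portion of each spleen suspension in 96-well plates, add only a viability dye, and use a plate loader, stopping at about 2,000 control-cell events.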